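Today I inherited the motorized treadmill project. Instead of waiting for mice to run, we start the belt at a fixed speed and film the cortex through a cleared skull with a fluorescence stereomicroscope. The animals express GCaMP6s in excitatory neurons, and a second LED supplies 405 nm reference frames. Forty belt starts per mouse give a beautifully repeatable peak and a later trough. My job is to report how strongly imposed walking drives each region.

Repeatability does not tell me the source, because a vascular response tied to walking would survive averaging too. I was inclined to trust the peak for being quick. However, cortex containing only GFP can show a quick brightening and a slow dimming through the skull when locomotion starts. Less blood in the light path means more light, though constriction of overlying vessels is only a suspected cause. Our violet frames sample tissue differently and may miss the change.

The essential addition is therefore a cohort expressing GFP in the same neurons, with the same surgery, microscope and belt speed. I will correct both cohorts identically and check whether GFP is flat at the times of the peak and the trough. I will report each region's GCaMP-minus-GFP difference as approximate, with intervals from resampling mice and then belt starts.

I will also ask for glass windows in future animals. These should largely eliminate the false peak, but the trough will still need its control. With so little evidence across rigs, I cannot borrow anyone else's artifact size.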